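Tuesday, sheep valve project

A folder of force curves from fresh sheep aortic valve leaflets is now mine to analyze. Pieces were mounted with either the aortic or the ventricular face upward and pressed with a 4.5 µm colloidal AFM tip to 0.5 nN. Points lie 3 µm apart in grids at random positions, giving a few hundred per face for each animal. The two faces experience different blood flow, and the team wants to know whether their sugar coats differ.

Labeling each curve as covered or bare, before I average anything, will matter most. Dissected endothelium tends to be a mosaic, and a brush fit reports a length even where there is no coat, because it misreads a cell that gets stiffer under load. Lumped together, the curves would make the face with more gaps seem to have a shorter coat and harder cells. Medians would not rescue me.

My order of work is as follows.

1. I leave the modulus plateau filter off, or I risk losing the gaps I need to count.
2. I get two moduli per curve from F = (16/9)E√R δ^(3/2), a shallow one just after contact and a deep one near peak force. R is the tip radius and δ is the indentation.
3. I convert to separation with h = Z₀ − Z + d + δ, using the deep fit and its contact point Z₀. Deflection is d, and piezo position Z grows toward the leaflet.
4. I obtain trial values of length L and grafting density N from F = 50k_BT R N^(3/2) L exp(−2πh/L), restricted to 0.2 < h/L < 0.9.
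5. I model log L and log deep modulus as a mixture of two Gaussians, choosing the best of many random initializations. Each curve joins its more probable component, and the long, soft one counts as covered.
6. I delete L and N at bare points and describe those cells by the shallow modulus. Covered cells get the deep modulus.
7. For each sheep and face, I report the covered fraction, then geometric means of covered length and each class's modulus. Multiplying that fraction by the mean NL of covered points gives effective coverage.

The procedure has only slender backing, from mouse aorta and without confirmation by staining, so "bare" means mechanically undetectable. Since a two-part mixture will split anything, I want to see two real clouds, contiguous patches instead of speckle, and shallow moduli of roughly 0.1–0.5 kPa at covered points. I will also request a partial hyaluronidase digest, which should enlarge the bare group while both centers stay about where they were.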